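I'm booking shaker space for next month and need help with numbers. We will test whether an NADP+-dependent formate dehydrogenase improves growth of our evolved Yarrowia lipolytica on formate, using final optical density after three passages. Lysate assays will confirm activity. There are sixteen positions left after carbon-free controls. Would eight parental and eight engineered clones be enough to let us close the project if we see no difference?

Replication sharpens an estimate of the overall effect, but cannot tell you what that effect is made of. If a change brings an advantage and a handicap together, more flasks simply give you a more precise zero.

Your advantage would be the NADPH supply. The possible handicap is oxidative stress: formate interferes with respiration, and the added enzyme can drive reactive oxygen species (ROS) high enough to wipe out the growth it would otherwise support. Eight against eight could then close the project confidently and wrongly. Support for this comes from one lineage, with mixed results elsewhere, so use some of your space to see whether it applies.

Take four independent clones per strain and split each between two flasks. Give one 10 mg/L butylated hydroxytoluene, a radical scavenger, and the other matching acetone. Analyse log final density for a strain-by-treatment interaction. You are looking for a larger gain in the engineered strain that also leaves it above the treated parent.

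Book a fluorescence reader for the final day as well, allowing 30 minutes for staining with 20 µM dichlorofluorescin diacetate. If ROS remain high with the scavenger, the question is still open. Turn to other limitations only if they were never elevated, or fall without any growth gain.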